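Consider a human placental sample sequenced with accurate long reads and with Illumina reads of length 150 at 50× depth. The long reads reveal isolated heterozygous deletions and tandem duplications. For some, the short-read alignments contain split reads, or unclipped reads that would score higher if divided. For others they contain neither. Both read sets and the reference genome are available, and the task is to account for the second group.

Half the depth comes from the variant haplotype, so about 25 reads should cross a junction. Let q be the fraction actually recovered without errors, giving C ≈ 25q. Let E be the fraction of crossing positions at which a perfect read distinguishes the variant. With roughly uniform read starts,

clean supporting reads ≈ C × E.

A product near zero cannot reveal which factor is small. Blaming identical repeats assumes it is E, but for roughly three quarters of unsupported duplications E is high, and C is typically tiny. Both must therefore be measured.

Consensus errors can inflate E and depress C, so first assemble an accurate allele with 2 kb flanks, confirmed by at least three closely matching spanning long reads and free of residual variants.

For E, divide the breakpoint-crossing 150-base windows that prefer the reference edited with only this variant over the original by all crossing windows. For C, count real reads matching perfectly across the allele's breakpoint. Ordinary depth includes noisy and misplaced reads, so it cannot supply C.

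E below 0.3 indicates an uninformative junction. E of at least 0.5 with C under five suggests poor sequencing, without identifying its mechanism.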